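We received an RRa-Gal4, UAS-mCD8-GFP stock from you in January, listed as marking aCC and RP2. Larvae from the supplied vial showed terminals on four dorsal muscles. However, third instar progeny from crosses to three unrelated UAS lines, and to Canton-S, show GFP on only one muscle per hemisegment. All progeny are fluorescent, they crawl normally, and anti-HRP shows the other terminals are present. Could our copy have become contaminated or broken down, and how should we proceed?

Your copy is very probably fine. The likeliest explanation is dosage: larvae from a homozygous stock carry two copies of both driver and reporter, whereas outcrossed progeny carry one of each. In third instars, one copy tends to label only aCC on muscle 1, while two add RP2 and its terminals on muscles 2, 9 and 10. This varies between labs, so confirm it as below.

Uniformly fluorescent progeny argue against contamination, the Canton-S result excludes effects of the UAS partners, and anti-HRP indicates that you have lost labeling rather than terminals. Do confirm that those terminals include RP2's small type Is boutons, since other neurons supply the same muscles.

To settle it, raise the current stock and a Canton-S outcross together at 25°C. Examine newly hatched and third instar larvae at identical settings, then stain fillets with anti-GFP and anti-HRP. If the stock still labels four muscles, it has not broken down. Two cells per hemisegment in young outcrossed larvae, with faint or absent RP2 later, would show that expression declines with age. If the stock itself has lost the pattern or varies widely, request a fresh copy.

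How to proceed depends on the experiment:

- For aCC, use the crosses as they are and score the type Ib terminal on muscle 1. RP2 may still express Gal4 early on, or weakly later.
- For brighter RP2 labeling, try anti-GFP or an additional strong reporter, although neither increases Gal4 activity and you may still need two copies.
- For manipulating RP2, build the driver into your UAS stock and cross that to the RRa stock, so that progeny carry two copies. Use double balancers for a UAS on chromosome II, or recombine one on III onto the driver chromosome, and select against balancers with Tubby or fluorescence. Rearing at 29°C is quicker but may be insufficient, and needs controls at the same temperature.
- For dependable late expression, use UAS-FLP with a flip-out Gal4 cassette to lock in the embryonic pattern, accepting some mosaicism, or switch to a larval type Is driver.

Match driver and reporter dose in your controls, using outcrossed larvae for one-copy experiments and homozygotes for two. Until you have verified RP2 expression in the experimental genotype, do not interpret missing GFP as retraction, or a normal RP2 terminal as a negative knockdown result.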